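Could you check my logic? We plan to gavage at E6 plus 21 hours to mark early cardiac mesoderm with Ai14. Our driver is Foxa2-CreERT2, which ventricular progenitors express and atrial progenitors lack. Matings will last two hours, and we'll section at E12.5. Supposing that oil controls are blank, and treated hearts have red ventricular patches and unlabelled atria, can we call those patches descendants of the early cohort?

Leaky recombination is the obvious objection, but blank oil controls would answer it.

The subtler issue is that your inducer will outlast the cohort you want. Cells that come afterwards can respond to what remains, and may respond better if they make more of the enzyme. That is probably why an early dose with T-CreERT2, whose expression climbs during gastrulation, labels atria far more completely than ventricles.

For that to happen, though, the later cells must express the driver. Your atrial progenitors lack it, so lingering tamoxifen has no Cre to activate in them. Their exclusion doesn't depend on the drug clearing, and by E12.5 the atria have formed and can be scored properly.

So yes, read the patches as descendants of early, Foxa2-expressing ventricular progenitors, and run the experiment as planned.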